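How much activity can a cell lose before an assay notices? A bacterial sensor kinase, which relays signals by phosphorylating itself, may lose much of its activity to a mutation and still control a reporter gene fully. The remnant is enough, so the mutated residue gets labelled unimportant.

Yeast with faulty splicing can also grow normally on a gene that requires splicing, because little product is needed. Weakening the construct separates the strains on plates, although a very weak one leaves almost nothing to see on a blot. Both assays hide defects once their modest demands are met.

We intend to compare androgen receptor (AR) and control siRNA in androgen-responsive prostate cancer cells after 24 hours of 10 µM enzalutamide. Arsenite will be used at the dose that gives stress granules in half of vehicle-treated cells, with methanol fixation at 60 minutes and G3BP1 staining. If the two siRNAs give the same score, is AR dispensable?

The test is tuned in one condition and used in another, where its demands may be easily met. Granules are our reporter, AR's support is the kinase activity, and arsenite dose sets the difficulty as the yeast construct does. Because enzalutamide lowers the assembly threshold, a half-maximal dose in vehicle overshoots. The extra stress probably overrides AR's contribution, so a tie cannot clear it. Too little stress, though, leaves nothing to compare.

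1. Calibrate with and without enzalutamide, using 0, 10, 20, 50 and 100 µM arsenite for an hour in control-siRNA cells.
2. Take the lowest dose that gives clear granules only in combination, usually about 20 µM. The knockdown effect is lost above roughly 100 µM.
3. Fix both groups at 30, 60 and 75 minutes.
4. Expect knockdown cells to trail through 60 minutes and then draw level, meaning that assembly is slowed but still possible.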